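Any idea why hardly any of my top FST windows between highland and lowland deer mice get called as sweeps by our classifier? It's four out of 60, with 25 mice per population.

Most likely the two methods are picking up different things, and four out of 60 needn't mean anything is broken. FST responds to any frequency difference, while most classifiers learn recent, nearly complete sweeps. Deer mice have abundant standing variation and ongoing gene flow, so altitude adaptation can involve partial shifts or old alleles whose sweep signature has recombined away.

Next I'd suspect a mismatch in scale or training. Linkage disequilibrium decays quickly in these mice, so a narrow signal can vanish in a large classifier window, and the wrong simulated demography costs further power. Some FST peaks will also reflect low diversity from background selection, or noise from few SNPs and poor mapping. Your 25 mice per population should be adequate.

Start with the quick checks. Confirm that you're using highland predictions, merge adjacent outliers into regions, and count sweep and linked calls separately within a window or two. If the overlap with sweep calls jumps, it was mainly window boundaries. Linked calls with no sweep nearby could be partial hard sweeps. A classifier trained only on completed sweeps can call these linked even when centred, probably because they resemble a completed sweep's flanks. Compare the regions with known deer mouse inversions too, since one could supply many of your 60 and should count once.

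Then plot FST, dxy and each population's diversity across the regions. A diversity dip only in the highlands suggests a missed sweep. A dip in both without raised dxy points to background selection or a shared sweep, so rank those against windows with similar recombination. High FST with normal diversity fits older or partial selection, though drift can do it too. Drop windows with odd depth or few callable sites.

If sweeps seem to be missed, run a few hundred simulated partial and soft sweeps with migration through the existing classifier. The tendency to call partial hard sweeps linked may not hold everywhere, so check which labels centred ones get. If it calls most linked or neutral, retrain with those included, giving partial hard and partial soft sweeps their own sweep and linked classes, and try smaller windows.

Otherwise, keep the four as your best sweep candidates and assess the rest with PBS if you have a third population, or XP-nSL if you can phase. The alpha and beta globin clusters make useful positive controls for differentiation, though they needn't be called as sweeps.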